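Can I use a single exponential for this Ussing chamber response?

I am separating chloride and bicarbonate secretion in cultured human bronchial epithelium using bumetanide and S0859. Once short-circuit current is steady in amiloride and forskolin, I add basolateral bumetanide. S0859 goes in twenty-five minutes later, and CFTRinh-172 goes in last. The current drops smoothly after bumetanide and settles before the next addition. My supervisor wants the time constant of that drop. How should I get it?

Yes, a standard exponential fit is appropriate. Select the data from the end of bumetanide mixing until just before S0859, and use nonlinear least squares with I(t) = I∞ + A·exp(−t/τ). Good starting guesses are the settled current for I∞, the total drop for A, and the time to complete about 63% of that drop for τ. Fit inserts individually, look for patterns in the residuals, and see that trimming a few early points leaves τ much the same. Call it an apparent time constant, because diffusion through the support contributes.

This protocol does have a complication when people fit the S0859 step. That compound can trigger a short upward deflection, thought to involve calcium-activated chloride channels, which overlaps its inhibitory effect and skews the fit. They then need a CFTR-blocked control to decide how to handle it.

Your entire window ends before S0859 enters the bath, so it cannot affect your estimate. You need no CaCCinh-A01, control subtraction or extra waiting period. Go ahead with the recordings you have.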